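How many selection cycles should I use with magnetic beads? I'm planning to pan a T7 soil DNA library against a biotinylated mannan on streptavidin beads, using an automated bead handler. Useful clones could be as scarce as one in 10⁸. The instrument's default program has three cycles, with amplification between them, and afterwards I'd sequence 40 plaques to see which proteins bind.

Forty plaques will only reveal a clone that has become common, and yours may start at one in 10⁸. In mucin-coated wells, a fucose-binding T7 clone needs six or more rounds to get from there to about 10%, so three would almost certainly miss it. Rates on beads or mannan aren't established. Run a known mannan binder, diluted in insertless phage at several ratios down to your rarest, through the handler, checking by plaque PCR each cycle for about 10%. Allow at least six cycles regardless. I'd program eight, or more if the control requires it.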